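# Keeping rd10 out of an rd6 mouse colony

A commercially sourced *Mfrp* rd6 colony can also carry *Pde6b* rd10, which turns slow retinal degeneration into rapid loss in homozygotes. Routine screening for *Pde6b* rd1 and *Crb1* rd8 misses it, because rd10 lies in exon 13 and the rd1 mutation in exon 7. Carriers show no retinal detachment when young, yet two carriers produce one-quarter homozygous offspring on average.

These offspring exaggerate the apparent effect of MFRP loss. At four weeks, expect about a quarter of wild-type outer retinal thickness, against about three-quarters in their unaffected colony mates. By six weeks, the retina is detached and optical coherence tomography (OCT) shows no outer nuclear layer. Scotopic electroretinogram responses are undetectable by ten weeks. The usual white fundus spots still appear, alongside pallor and narrowed vessels, so spots do not show that a line is clean.

Homozygous rd10 causes the rapid degeneration, but whether detachment also requires the *Mfrp* defect has not been shown. The problem is known from one colony, and the allele could have entered at the supplier or through local breeding. It is not established whether other rd6 colonies or newly shipped mice carry it, or whether one copy has subtle or late effects.

Screening costs only one extra amplicon per mouse, so include it when founding or troubleshooting a colony.

1. Sanger sequence *Pde6b* exon 13 in breeders and severe outliers, reading c.1678C>T (p.R560C) on the coding strand. Keep C/C breeders. For C/T or T/T, follow step 2. For outliers that are not T/T, follow step 4. If you cannot genotype, use step 3 and retire both parents of affected pups.
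2. If rd10 is present, first try replacing those breeders with mice that test C/C, or outcross them and select rd6 homozygotes without rd10. Recheck earlier data for inflated severity. Test archived founder DNA and review breeding records to trace the allele's entry.
3. Image offspring by OCT at four and six weeks, looking for a subset with detachment or severe thinning. This is a workable way to find homozygotes, but it does not identify carriers.
4. For unexplained outliers, test other known alleles, such as rd1. A workable next step is whole-genome sequencing of affected and unaffected relatives at about 30-fold coverage. Filter variants under both recessive and dominant inheritance, prioritize coding changes, and confirm that the candidate tracks with the phenotype in additional animals.

If every breeder is homozygous for rd6 and free of rd1, rd8 and rd10, maintain the colony as usual, and genotype each new import before pairing it.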